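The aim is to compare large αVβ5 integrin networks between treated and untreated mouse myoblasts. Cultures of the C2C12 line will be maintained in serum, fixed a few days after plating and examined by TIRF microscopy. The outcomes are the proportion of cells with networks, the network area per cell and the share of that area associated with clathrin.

Most people would begin with vitronectin-coated glass and draw around the clathrin signal. That risks fixing too soon, as vitronectin yields small plaques at about four days and networks by about ten. It also discards most of any network present, since only around one-fifth is clathrin-positive. Fibrillar collagen I yields networks in one to three days. The two timings are not a controlled comparison, and vitronectin may work earlier, but collagen is the sounder choice for a short study.

1. Chill the coverslips and reagents. On ice, combine eight volumes of rat-tail collagen I, one of 10× DMEM and one of 10× reconstitution buffer. Standard starting values to try are a 3–4 mg/mL stock and a final 26 mM sodium bicarbonate and 20 mM HEPES. Confirm a pH near 7.4.

2. Spin at 9,000 g for 3 minutes at 4 °C. Spread very thinly, because TIRF penetrates only 100–200 nm.

3. Hold on ice for 5 minutes, then polymerize for 30 minutes at 37 °C in 5% CO₂. Keep the surface wet.

4. Seed both groups equally in DMEM with 10% serum. Include β5 knockdown, which disperses stonin1, and Matrigel as negative controls. Matrigel suppresses these adhesions at 24 hours while leaving clathrin-coated pits, and its effect must be confirmed at our later endpoint.

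5. Fix at 72 hours and stain for αV, stonin1, vinculin and clathrin.

6. With the clathrin channel hidden, outline interconnected structures positive for αV and stonin1 and negative for vinculin. Exclude plaques and retraction fibers by shape, as both contain stonin1.

7. Count cells with networks and sum the outlined area per cell. Then divide the clathrin-positive area inside each outline by the whole outlined area.

The treatment's effect on network size will be judged from the αV and stonin1 outlines, with clathrin coverage reported as its own outcome.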